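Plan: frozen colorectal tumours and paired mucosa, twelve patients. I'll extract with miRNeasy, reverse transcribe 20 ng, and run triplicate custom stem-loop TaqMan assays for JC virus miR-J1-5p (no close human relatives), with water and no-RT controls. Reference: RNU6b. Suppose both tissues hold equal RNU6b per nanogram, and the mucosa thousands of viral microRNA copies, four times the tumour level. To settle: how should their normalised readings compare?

With 20 ng going into each reverse transcription and equal RNU6b per nanogram, the reference Ct should be about the same in both tissues. Any difference in normalised reading will therefore come from the viral assay. Thousands of copies in mucosa, and a quarter as many in tumour, should be within quantifiable range, even allowing for only part of the cDNA going into each well.

Could abundant human microRNAs be picked up and flatten the difference? The water and no-RT controls wouldn't reveal that. However, a false target would have to be primed at its 3′ end by the stem-loop primer and then also satisfy the forward primer and probe. These assays cross-react mainly with near-identical sequences, such as family members differing by a base or two, and miR-J1-5p has no such human relative. With this much real target present, there is no good reason to expect human background to shift the ratio appreciably.

At close to one doubling per cycle, four times the template crosses threshold two cycles earlier. For each patient, I'll average the triplicates and subtract the RNU6b Ct from the viral Ct. Tumour ΔCt minus mucosal ΔCt should be about +2, giving a relative tumour level of about 0.25, with some scatter across the twelve pairs.

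The mucosa should read about four times higher than its paired tumour after normalisation.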